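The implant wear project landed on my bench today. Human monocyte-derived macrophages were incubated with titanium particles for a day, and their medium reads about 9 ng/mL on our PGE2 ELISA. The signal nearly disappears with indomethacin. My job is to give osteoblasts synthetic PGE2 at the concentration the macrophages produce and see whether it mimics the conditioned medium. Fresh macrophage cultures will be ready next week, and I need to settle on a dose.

It is tempting to use 9 ng/mL, but that figure reflects whatever the antibody binds. Activated macrophages also make PGD2, thromboxane and other cyclooxygenase products, which may inflate it. Indomethacin suppresses all of them, so that control cannot establish specificity. I need liquid chromatography with tandem mass spectrometry (LC-MS/MS) to set the dose.

1. I will snap-freeze next week's cell-free supernatants at harvest, saving matching aliquots for ELISA.
2. Before extracting, I will add 2.5 ng of deuterated PGE2-d4 to each 1 mL sample to correct for losses. Medium blanks and known PGE2 spikes will go through the same procedure.
3. I will extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. I will dry the pooled organic layers and take them up in 100 µL methanol.
4. Our facility will run a C18 separation in negative mode, recording m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. I must see authentic PGD2 and PGE2 separate, since they share a transition.
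5. I will keep only peaks with a signal-to-noise ratio of at least five and seven or more points across them.
6. I will convert the PGE2/PGE2-d4 area ratios to nanograms with standards run alongside and divide by the starting volume. Multiplying ng/mL by 2.84 gives my dose in nM.

Labs disagree about this overestimate, and cross-reactivity is only its likely explanation, so I will calculate ELISA divided by LC-MS/MS for every pair. Values near one would support our kit for these cultures, though I could not carry that over to other particles or cells.

If the facility cannot take us, I will call the 9 ng/mL immunoreactive prostaglandins and treat it as a probable ceiling. I would then titrate down in threefold steps over about a hundredfold range, without describing any dose as matched.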